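In Negishi couplings of end-capped bromotryptophan pentapeptides, the usual solvent, neat DMF, can be the obstacle. The 7-bromo peptides dissolve poorly in it and often give little product. Blaming side chains or avoiding DMSO because it coordinates metals overlooks a remedy: DMSO dissolves these peptides and supports coupling.

For 7-bromo pentapeptides with N-terminal leucine, aspartate or serine, replace DMF with anhydrous DMSO. With protected iodoalanine, expect product to rise to nearly half of the peptide material, with about a quarter debrominated. DMF-rich DMF/DMSO mixtures, from 3:1 to 3:2, give high product levels with little debromination on a 6-bromo pentapeptide. The 3:1 mixture outperforms neat DMSO there, though that rests on one comparison, apparently with unequal iodide loadings.

This procedure is a workable starting point:

1. Stir zinc (16 g) in 2% HCl (100 mL) for about 4 minutes. Wash quickly with water, ethanol, acetone and dry ether. Vacuum-dry at 100 °C for 1 hour, store under inert gas, and redry for 30 minutes before use.
2. Degas the peptide (1.0 equivalent) in anhydrous DMSO or 3:2 DMF/DMSO with argon for 30 minutes.
3. Hold zinc (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%) under argon for 10 minutes. Add solvent, alkyl iodide (4.0 equivalents), then peptide. Charge solid iodides with the zinc.
4. Purge for 5 minutes, seal, and stir vigorously at 40 °C for 24–48 hours.
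5. Cool, centrifuge, purify by reversed-phase HPLC and check by NMR. Protected iodoalanine can leave contamination that LC-MS misses; two equivalents and careful purification largely remove it, at slightly lower conversion.

Better dissolution is a likely explanation for the benefit, but DMSO may instead alter organozinc formation or palladium coordination. Choosing solvent by product formed works either way. Conversion alone is an unsafe guide because it includes debromination, which persists even in fully dissolved peptides.

For a different peptide or a failed coupling, compare DMF, 3:2 DMF/DMSO and DMSO on a small scale under identical conditions, measuring product, starting bromide and debrominated peptide separately. Scale up whichever gives most product, or examine moisture, sequence and catalyst if all mainly debrominate.

Neat DMF works well for a 6-bromo tripeptide. The methionine-containing 7-bromo pentapeptide mainly debrominates in either neat solvent. Mixtures are untested on 7-bromo peptides, as is this method with longer chains, free termini or other catalysts, so treat it as a starting point there.

By default, couple poorly DMF-soluble, methionine-free bromotryptophan peptides with anhydrous DMSO present: start with 3:2 DMF/DMSO for 6-bromo peptides and neat DMSO for 7-bromo peptides.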